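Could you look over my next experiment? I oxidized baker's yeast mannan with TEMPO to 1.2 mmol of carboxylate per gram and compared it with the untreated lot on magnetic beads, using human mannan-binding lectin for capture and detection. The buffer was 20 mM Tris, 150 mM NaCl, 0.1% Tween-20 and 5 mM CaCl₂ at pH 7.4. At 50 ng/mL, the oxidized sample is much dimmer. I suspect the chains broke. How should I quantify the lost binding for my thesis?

Vary the calcium before blaming breakage. Your buffer can exaggerate the oxidized sample's disadvantage, even though its 0.06 µM carboxylate cannot deplete 5 mM calcium. Expect 30 mM and above to close some of the gap, but not all of it.

1. Make your buffer with 5, 30 and 100 mM CaCl₂, and use each for an entire run, including washes.
2. Dilute both lots twofold from 100 ng/mL to well below 3 ng/mL, where untreated mannan may still saturate. Include blanks at every level and a control with EDTA in excess of calcium.
3. Calculate R = oxidized concentration/untreated concentration at the same unsaturated, blank-corrected signal. A falling R with a stationary untreated curve reveals the buffer's contribution.
4. Show the whole series in your thesis, and headline R at the lowest calcium where it plateaus. Add levels if necessary.
5. Compare 30 mM calcium with 5 mM plus 75 mM extra NaCl. The mechanism is unsettled, and equal recovery would suggest charge screening.

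Then check molar mass by size-exclusion chromatography with light scattering before attributing the remainder to shorter chains.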